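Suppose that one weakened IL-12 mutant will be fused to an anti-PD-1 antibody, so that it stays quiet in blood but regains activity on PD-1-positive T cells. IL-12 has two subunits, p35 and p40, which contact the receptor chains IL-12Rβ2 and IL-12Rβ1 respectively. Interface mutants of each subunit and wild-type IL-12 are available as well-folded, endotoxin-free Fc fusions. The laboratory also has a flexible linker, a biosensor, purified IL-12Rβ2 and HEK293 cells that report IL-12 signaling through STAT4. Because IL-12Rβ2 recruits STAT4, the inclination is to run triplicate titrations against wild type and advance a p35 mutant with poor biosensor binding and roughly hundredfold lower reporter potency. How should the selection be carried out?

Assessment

A hundredfold loss of potency would show that a mutant is quiet, but would it show that the activity can come back? The proposed test presents a soluble Fc fusion to cells without PD-1, whereas the drug must work while tethered to a cell. Tethering raises local concentration, which can compensate for weak binding. It cannot necessarily repair a receptor complex that assembles incorrectly or falls apart before signaling. Two equally weakened mutants could therefore recover very differently.

Does STAT4 recruitment make p35 the right subunit to alter? Recruitment happens on the cytoplasmic tail of IL-12Rβ2, and signaling requires both chains to bring their kinases together, so weakening either contact can reduce it. If p40 binding to IL-12Rβ1 mainly captures the cytokine, the antibody could substitute for that step, while a damaged p35 contact might remain limiting. I cannot confidently rank them from this, but I have no grounds for discarding p40 mutants. A biosensor carrying only IL-12Rβ2 would miss their defect altogether.

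Could misfolding or contamination explain differences from wild type? The proteins are well folded, endotoxin-free and in the same format, so I can dismiss that. Receptor abundance matters more, because engineered HEK293 cells need not match T cells or blood NK cells, and spare receptors can conceal weak signaling. Triplicates would only make that mismatch more precise.

I would select on recovery through PD-1, and I am quite sure that attenuation alone risks advancing a mutant that stays weak on its target. Use the linker to fuse several p35 and p40 mutants, plus wild type, to the antibody, then titrate them on matched reporter cells with and without introduced PD-1. Advance the one with the widest potency gap that retains a strong maximal response on PD-1-positive cells. As precautions, check that excess free anti-PD-1 abolishes the gain, and confirm the finalist's selectivity on activated primary T cells against PD-1-negative blood cells, including NK cells.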